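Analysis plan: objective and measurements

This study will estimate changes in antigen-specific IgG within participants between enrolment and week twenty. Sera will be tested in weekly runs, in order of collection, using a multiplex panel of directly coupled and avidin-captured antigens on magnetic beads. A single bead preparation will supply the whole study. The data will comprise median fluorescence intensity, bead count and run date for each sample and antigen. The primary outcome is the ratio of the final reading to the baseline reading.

Because visit and bead age advance together, reagent drift would enter the outcome directly. Prolonged refrigeration can raise the signals of some antigens and lower those of others, particularly among biotinylated proteins. Plate-wide normalisation cannot resolve this, so our principal safeguard will be immediate freezing in single-use aliquots.

1. Following coupling, loading and blocking, regions will be suspended separately in glycerol-free PBS (pH 7.4) supplemented with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. Beads will be counted and dispensed for all scheduled runs and contingencies. Aliquot size will equal wells × 500 beads × 1.25, or 60,000 per region for 96 wells. The acquisition target will be at least 30 beads per region per well.
3. Aliquots will enter light-protected storage at −80°C immediately, except for one comparator per region held at 4°C.
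4. At 24 hours, thawed and comparator beads will be assayed against a triplicate dilution series of serum reactive to every antigen. Acceptance will require overlapping curves and a between-condition coefficient of variation, defined as 100 × standard deviation / mean, generally below 10% and similar to replicate variation. Rejected antigens will instead be coupled fresh in smaller batches.
5. Each run will use one newly thawed aliquot per region, resuspended and pooled. Refreezing will be prohibited because tolerance of multiple cycles is unknown.
6. Every plate will carry freshly thawed control serum. Its signal within the linear range will be plotted against date for each antigen, and upward or downward trends will be investigated before participant ratios are calculated. Replacement batches will be assayed in parallel with the batch in use.

Storage will be capped at six months for frozen beads and one month for refrigerated beads. These limits reflect practice at a single laboratory, and controlled evidence extends only to short-term freezing of viral antigens. We will therefore report the acceptance results and control charts with the primary outcome.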